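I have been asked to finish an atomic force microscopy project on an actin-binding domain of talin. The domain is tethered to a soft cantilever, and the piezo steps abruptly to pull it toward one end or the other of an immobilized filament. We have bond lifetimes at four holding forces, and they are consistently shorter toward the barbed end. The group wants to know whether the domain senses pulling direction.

First I need to pull this same preparation slowly, ramping from zero at about 5–6 pN/s each way, if cantilever drift allows. An abrupt step might change how the bond breaks, so equal holding forces need not make a fair comparison. For each direction I'll compute the off-rate k(F) = r(F)p(F)/S(F), using the measured loading rate, rupture-force density and surviving fraction, and overlay the step rates. If they differ, I'll call the asymmetry protocol dependent. The evidence for this worry comes from one dynein fragment, so the overlay must decide for talin.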